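Dual-energy CT measures how much of a material is present by comparing X-ray attenuation at two energies. Its software corrects for body size using iodine's behaviour. Calcium changes less with size, so it is overcorrected, and users must switch the correction off and calibrate on a matching test object.

More generally, an adjustment can look tailored to a new subject while preserving the assumptions of the old one.

**Exercise.**

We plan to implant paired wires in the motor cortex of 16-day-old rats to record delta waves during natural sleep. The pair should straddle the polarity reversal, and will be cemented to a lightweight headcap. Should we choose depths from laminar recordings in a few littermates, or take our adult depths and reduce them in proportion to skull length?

**Solution.** The second option adjusts for size while keeping another population's underlying behaviour, so its answer remains that population's answer. Adults stand in for iodine, pups for calcium, and skull scaling for the size correction. Both wires might end up above the reversal, where subtracting their signals would cancel much of the wave. Unlike a scanner setting, cemented depths cannot be revised afterwards.

Choose the littermates. In hindlimb somatosensory cortex under urethane, rats aged 14–16 days already have adult-like layer thicknesses but lack strong middle-layer currents. Their delta reverses gradually at 750–900 µm and peaks in layer VI, against 400 µm and layer V in adults. A similar shift in sleeping motor cortex is only a suspicion. Record its full depth during sleep with a distant reference, find the 0.5–3 Hz power trough, and place the wires well to either side, where simultaneous waves have opposite signs.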